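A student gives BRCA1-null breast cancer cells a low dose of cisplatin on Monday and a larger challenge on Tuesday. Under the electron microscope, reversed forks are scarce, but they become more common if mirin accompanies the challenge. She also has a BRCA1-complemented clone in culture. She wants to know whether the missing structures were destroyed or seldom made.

1. Does the rescue prove destruction?

No. Mirin also reduces detectable daughter-strand gaps and might divert repriming forks toward reversal, so either explanation allows rescue.

2. What should she measure?

She should assay degradation with DNA fibers, then score reversal without mirin in the complemented clone, where reversed forks survive. Both experiments should compare the challenge with and without Monday's dose.

3. How should she decide?

Shortened tracts that mirin restores support destruction. Intact tracts in pre-dosed null cells, with more gaps and reduced reversal in the pre-dosed clone, support suppressed formation.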